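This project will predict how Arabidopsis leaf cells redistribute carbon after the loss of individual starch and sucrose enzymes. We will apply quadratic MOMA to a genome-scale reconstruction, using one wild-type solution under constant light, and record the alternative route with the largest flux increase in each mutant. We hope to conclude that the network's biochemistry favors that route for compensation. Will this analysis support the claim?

One run per mutant will not be enough. Quadratic MOMA sums squared flux differences, so multiplying a reaction's coefficients by θ divides its contribution by θ² without altering its chemistry. This can redirect flux in a toy network, and rescaling can change lethality under linear MOMA in yeast. Its importance for a genome-scale quadratic plant analysis is uncertain, so we will assess that first.

**Equivalent model.** We will select a few reactions from competing carbon routes and assign each a different multiplier from 0.01, 0.1, 10 and 100. Coefficients will be multiplied by it, while bounds and wild-type fluxes will be divided by it.

**Scale-independent comparison.** Every reversible reaction will become two nonnegative fluxes. For stoichiometric matrix S, the turnover of intracellular metabolite m will be tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, in which the multipliers cancel. Mutant fluxes v will minimize Σₘ|tₘ(v) − tₘ(w)| against wild type w while satisfying steady state, bounds and the knockout. Solutions will be screened for concurrent forward and reverse flux, which can supply spurious turnover.

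**Readout.** Several mutants will be solved with both objectives in both models. With each objective held at its best value, we will calculate ranges for growth and the candidate routes and restore the original units. This separates real shifts from equally good alternatives. Routes will be compared by carbon carried, and the analysis will be repeated with other equally plausible wild-type states.

**Interpretation.** A preference that shifts only under MOMA will be recorded as dependent on notation under that objective. One that shifts under neither will be described as robust to the tested rescalings. Any change in optimal turnover distance will trigger a review of the code and numerics.

Independence from scaling does not show what a leaf actually does. We will present routes consistently favored by turnover as model predictions and select them for isotope labeling in the mutants.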